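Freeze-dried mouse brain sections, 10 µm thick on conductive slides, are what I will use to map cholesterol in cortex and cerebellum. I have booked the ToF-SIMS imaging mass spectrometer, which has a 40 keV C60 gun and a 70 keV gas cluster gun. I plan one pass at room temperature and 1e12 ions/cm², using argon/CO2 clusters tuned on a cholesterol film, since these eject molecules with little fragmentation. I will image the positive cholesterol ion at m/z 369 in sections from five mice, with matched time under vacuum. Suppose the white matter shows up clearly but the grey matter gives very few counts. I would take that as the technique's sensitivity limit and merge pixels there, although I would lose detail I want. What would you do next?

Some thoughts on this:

Grey matter is not short of cholesterol. It holds roughly a third as much as white matter by wet weight, so I would expect a dimmer image, but near absence needs explaining. Could the ion be wrong? No, m/z 369 is the usual dehydrated cholesterol ion. Beam damage is also unlikely to matter with gentle clusters at this dose.

How much tissue does one pass sample? The dose equals one impact per 100 square nanometres. If each removes a few hundred cubic nanometres, I am examining a few nanometres of a 10,000-nanometre section. Almost all the cholesterol remains untouched, and the image depends on whether that skin represents what lies beneath.

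Does it? Cholesterol is mobile in dried tissue under vacuum at room temperature. It can migrate to the surface and crystallise, particularly over white matter, and can also be lost slowly to the vacuum. White matter could therefore present an enriched coating while grey matter presents little. Matching vacuum time makes that distortion reproducible without removing it.

Would tuning on a film compensate? It could widen the gap, because a pure film resembles those crystals. Cholesterol dispersed among proteins and phospholipids competes for protons with phosphatidylcholine and may ionise poorly under the same settings. Since m/z 369 requires water loss, the gentlest impact need not be the best. C60 delivers far more energy per atom and might produce that ion more effectively there, although it also causes more damage.

Before merging pixels, I would run a depth series across a grey and white boundary on a spare section, cooled before pump-down, saving each pass separately and comparing clusters with C60 on neighbouring areas. I think there is a substantial risk that the apparent sensitivity limit comes from surface redistribution and ionisation, though I am unsure which dominates. If grey matter counts recover, use the better beam on cooled sections and sum passes through depth, which gains signal while keeping your lateral detail.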